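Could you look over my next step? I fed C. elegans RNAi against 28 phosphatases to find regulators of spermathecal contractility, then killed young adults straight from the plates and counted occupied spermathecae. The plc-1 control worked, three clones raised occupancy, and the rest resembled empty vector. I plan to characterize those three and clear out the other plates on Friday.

Pursue the three, but keep the other 25 until you have watched them ovulate. A knockdown that counts as normal can still fail most transits once immobilized, perhaps because crawling helps push embryos out. That explanation is untested, and nobody knows how common such cases are.

Hold live young adults on 5% agarose with 0.05 µm polystyrene beads, and film first ovulations until exit or for 30 minutes alongside empty vector. Use five worms per clone, or at least ten if anything looks odd. Discard only clones that pass both assays, and call unfilmed ones unresolved.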